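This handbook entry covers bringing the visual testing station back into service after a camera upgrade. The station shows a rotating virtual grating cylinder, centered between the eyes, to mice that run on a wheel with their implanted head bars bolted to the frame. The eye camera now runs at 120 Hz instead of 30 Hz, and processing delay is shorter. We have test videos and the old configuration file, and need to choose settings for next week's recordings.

1. Keep the cylinder center at the measured head position. Faster hardware deserves caution where the cylinder follows a free head, because abrupt recentering can look like looming and start a cycle of flinches and further shifts. Our mice are bolted in place by their head bars, so the center never moves and there is no recentering to slow.
2. Recalibrate pupil position against eye angle, because the new sensor and mounting can change the image scale.
3. Update the frame interval to 1/120 second. Otherwise, calculated velocities will be a quarter of their true values.
4. Multiply analysis windows specified in frames by four, so that blink margins and similar settings retain their durations.
5. Check eye-trace smoothing on the test videos, and use only as much as noise requires. Excess smoothing blends fast resets into slow following. Recordings suffice because this setting cannot alter the display.
6. Measure the timing offset between display and camera again, so that responses align with the stimulus. Then save the configuration and record as usual.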